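A tool aimed at a whole population of cells often misses some, and the omission makes that population seem less important. In recently damaged mouse hearts, a glowing tag for activated repair cells fails to light most of them, probably because it is slow. They land in the comparison group and mute the difference.

In the developing brain, a small dose of tracer meant to mark neurons with descending connections skips the oldest ones. Researchers who put every unmarked neuron in the other category can end up reversing which kind is born first.

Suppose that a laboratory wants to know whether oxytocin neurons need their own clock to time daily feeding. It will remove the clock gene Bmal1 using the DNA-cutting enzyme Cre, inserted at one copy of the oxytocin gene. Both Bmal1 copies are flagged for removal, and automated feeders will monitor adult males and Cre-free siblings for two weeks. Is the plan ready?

It assumes that Cre, like the tag and the tracer, reaches everyone. Any neurons missed could keep meals on time, yielding a false verdict that their clock is irrelevant.

That is only a suspicion for oxytocin cells. In neighbouring stress-hormone neurons, however, one copy of the driver Crh-IRES-Cre can leave BMAL1 protein and corticosterone rhythms intact, probably by cutting incompletely, where two copies succeed. Even there, labs' findings are mixed. So first stain for oxytocin and BMAL1 together in mice with one and two Cre copies. If two are needed, use them, provided that the insertion preserves oxytocin production and that controls with two Cre copies but ordinary Bmal1 feed normally.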